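To count Thetis cells, a type of immune cell, cytometrists select cells showing the transcription factor RORγt. But one subset makes so little that, in young mice, this requirement excludes many of its real members.

Biochemists meet something similar when screening bacterial extracts for proteins that bind the signalling nucleotide pppGpp. A true binder can fall just short of the hit threshold, probably because other proteins raise the background. In both fields, a line drawn for strong signals cuts off weak, real ones.

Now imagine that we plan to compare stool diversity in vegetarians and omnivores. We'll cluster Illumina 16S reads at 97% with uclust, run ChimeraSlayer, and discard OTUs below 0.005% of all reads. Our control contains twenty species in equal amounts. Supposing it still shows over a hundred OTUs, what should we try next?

You may want to tighten the filter until twenty remain. But every true member of that control is a strong signal, so it can't warn you when weak ones start disappearing. Rare stool bacteria are our dim cells and borderline binders. We would undercount them, and the diets might look misleadingly alike.

Those fields can add another marker or screening condition. Our remedy is to generate fewer false candidates. So don't raise the cutoff to fix the control. Align its surplus sequences with the references: mosaics indicate missed chimeras, while matches to other libraries suggest contamination. Replace uclust, which can leave hundreds of spurious OTUs, with UPARSE, mothur or a denoiser, which usually leave far fewer. Then start again at 0.005%, and examine what cutoffs on either side remove from the stool samples themselves.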